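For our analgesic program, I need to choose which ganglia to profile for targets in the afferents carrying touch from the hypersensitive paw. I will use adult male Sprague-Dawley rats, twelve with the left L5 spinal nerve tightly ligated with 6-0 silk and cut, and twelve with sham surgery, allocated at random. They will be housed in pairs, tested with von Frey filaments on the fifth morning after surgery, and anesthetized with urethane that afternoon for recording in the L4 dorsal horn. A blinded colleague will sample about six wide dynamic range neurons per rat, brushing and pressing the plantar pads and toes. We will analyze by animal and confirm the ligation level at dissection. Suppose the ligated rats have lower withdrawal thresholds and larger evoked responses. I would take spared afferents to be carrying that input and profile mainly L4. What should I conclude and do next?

A touch on the paw can reach the cord only along axons still connected to the skin. With L5 ligated and cut, its ganglion has lost that connection, and five days is far too short for axons to cross the injury and regrow to the foot. Injured L5 neurons can still fire spontaneously and influence the L4 dorsal horn through their central branches. They may therefore help sustain the hypersensitivity, but they are implausible carriers of responses tied to brushing the pads.

Could the signal take another route? Cross-excitation between intact and injured fibers is unlikely to provide one, because the L5 axons mingling with L4 in the sciatic nerve are severed from their cell bodies and degenerating. Saphenous fibers entering through L3 may serve the medial edge of the paw, and L6 may contribute a little, but L4 should be the main remaining supply to the plantar pads and toes. Cutting the wrong nerve would overturn this, and my dissection already checks for that. Random allocation, blinded recording and analysis by animal make a sampling artifact unlikely.

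I am much less sure where the amplification occurs. Larger responses could come from sensitized L4 afferents, or from normal input reaching a more excitable cord. Some L4 fibers may also be affected by surgery or their degenerating neighbors, and expression changes in a whole ganglion can come from glia or immune cells. Those possibilities bear on how I eventually judge a target, but none moves the cell bodies of the touch-carrying fibers elsewhere.

If the results come out as supposed, I will conclude that spared afferents carry the input, leaving the site of sensitization open. I will go ahead as designed and profile the left L4 ganglia from ligated and sham rats.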